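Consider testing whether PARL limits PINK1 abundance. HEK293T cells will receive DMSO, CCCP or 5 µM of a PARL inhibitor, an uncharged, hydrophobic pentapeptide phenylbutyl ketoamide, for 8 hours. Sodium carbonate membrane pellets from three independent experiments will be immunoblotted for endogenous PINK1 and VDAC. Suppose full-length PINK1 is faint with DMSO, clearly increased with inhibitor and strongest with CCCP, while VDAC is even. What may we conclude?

Your readout depends first on carbonate extraction, which was developed for proteins firmly anchored in a bilayer. Mitochondrial proteins with only moderately hydrophobic helices, or those held in a translocase, can be partly released, and VDAC, a deeply embedded barrel, would not report that. Could the inhibitor simply move PINK1 into the pellet? That would require a substantial extractable pool of full-length protein in the DMSO cells. Healthy cells keep very little, because PINK1 is rapidly imported, cleaved and degraded. Full-length PINK1 also retains its transmembrane segment, and your CCCP lane shows that accumulated protein is recovered. Extraction may affect the fold change, but is unlikely to create it.

The other assumption is that the compound leaves mitochondria energised, since depolarisation stabilises the same band. The usual offenders are lipophilic weak acids, which shuttle protons, and lipophilic cations, which concentrate in the matrix. Your neutral peptide has neither property, and general membrane damage at 5 µM is not especially likely. A TMRE measurement would be a useful confirmation, because the weaker response than with CCCP does not itself exclude partial depolarisation.

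Peptide ketoamides can also inhibit other proteases, including the proteasome. However, proteasome inhibition mainly preserves the cleaved form of about 52 kDa, whereas you see an increase in the full-length form of about 63 kDa. That points to a block at or before cleavage.

You can reasonably conclude that the inhibitor increases membrane-associated full-length PINK1, supporting the view that PARL cleavage normally keeps it low. The stronger CCCP signal is expected, since blocking import keeps PINK1 away from inner membrane proteases altogether, while PARL inhibition may be incomplete and leaves other disposal routes open. The blot does not establish which membrane holds the PINK1 or whether mitophagy is activated. Showing no further increase with inhibitor in PARL-deficient cells would secure the target assignment.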